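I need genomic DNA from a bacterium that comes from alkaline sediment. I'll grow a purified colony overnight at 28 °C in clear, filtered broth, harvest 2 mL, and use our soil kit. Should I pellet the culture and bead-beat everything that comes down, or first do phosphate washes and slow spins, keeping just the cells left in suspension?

Beating a whole pellet does raise the question of what comes down with the cells. Environmental particles may soak up released DNA or shield cells, and in sediment they can lose you more than their attached bacteria provide. Reports are mixed, which is why people extracting sediment itself should compare lysis with and without solids, using whole-cell spikes.

That loss requires sediment to be in the tube. Your organism comes from sediment, but a purified colony grown in filtered broth brings none along. A slow spin would have no grains to remove and would only discard some of your cells.

Take the first route. Spin the 2 mL at about 10,000×g for a few minutes, pour off the broth, resuspend the entire pellet in the kit's lysis buffer, and bead-beat as directed.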